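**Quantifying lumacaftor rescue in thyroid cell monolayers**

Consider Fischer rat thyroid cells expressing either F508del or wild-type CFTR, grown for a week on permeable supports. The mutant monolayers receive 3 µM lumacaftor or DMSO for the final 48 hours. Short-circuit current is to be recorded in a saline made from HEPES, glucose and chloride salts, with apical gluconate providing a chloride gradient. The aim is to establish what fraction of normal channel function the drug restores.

This saline needs phosphate. Omitting it leaves lumacaftor-rescued monolayers with as little as a quarter of their current but spares wild-type monolayers, so normalization cannot repair the loss.

Replace 4.9 mM KCl in each bath with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, adjust to pH 7.4 at 37°C, and check for precipitate. Use the sodium salt of gluconate, because the enhancement disappears without apical sodium. With every group in these solutions, divide the CFTRinh-172-sensitive current of treated monolayers by that of wild-type, and give the DMSO fraction beside it.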